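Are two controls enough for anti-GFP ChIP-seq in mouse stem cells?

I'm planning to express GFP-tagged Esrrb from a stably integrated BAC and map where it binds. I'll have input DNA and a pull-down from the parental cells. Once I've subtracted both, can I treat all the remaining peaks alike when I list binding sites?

Your reads will come from both chromosomes and BAC, and the insert's reads will map to its native locus. For BAC-expressed Atf3 in flies, that interval takes about a quarter of calls despite both subtractions, so check yours.

Count peaks across the whole clone. Compare with total peaks × clone length / mappable genome size, and with equally long flanking windows. Without an excess, keep them and flag the region. If they pile up, set them aside and restore each only with further support, such as a motif learned from peaks elsewhere.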